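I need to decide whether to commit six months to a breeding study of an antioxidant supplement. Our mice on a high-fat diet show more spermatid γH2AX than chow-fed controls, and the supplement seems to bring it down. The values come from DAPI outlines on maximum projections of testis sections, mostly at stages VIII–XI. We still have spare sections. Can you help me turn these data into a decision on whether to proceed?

Normally you would proceed on the drop in nuclear signal, but projections combine chromatin with the overlying acrosome, which anti-γH2AX may also label. A shift in staging or acrosome shape could then resemble protection, despite perfect no-primary and sex-body controls. This cross-reaction remains unproven, and not every lab sees the round spermatid signal, so test it before committing.

Restain with peanut agglutinin at about 5 µg/mL, ruling out bleed-through, and collect stacks at about 0.3 µm intervals. Survey chow-fed tissue by stage in single planes. Only where γH2AX follows the acrosome should you cut its mask, enlarged by measured blur, out of the DAPI region.

Recount round spermatid foci in the resulting regions, setting inseparable cells aside as unscorable. Compare background-subtracted intensity in step-matched elongating cells, because γH2AX occurs naturally around steps 9–12. If you masked, compare per-mouse results using no mask, the standard margin and a wider one, and report excluded volume and cells by group.

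Start breeding if the benefit persists and both another γH2AX antibody and TUNEL or comet support it. If masking erases it, hold off, because it may be acrosomal.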